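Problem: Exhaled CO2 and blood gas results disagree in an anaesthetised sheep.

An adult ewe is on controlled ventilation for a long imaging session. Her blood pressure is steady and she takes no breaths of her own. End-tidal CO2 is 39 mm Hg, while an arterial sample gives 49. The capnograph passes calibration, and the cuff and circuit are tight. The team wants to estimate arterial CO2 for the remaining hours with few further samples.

Avoid assuming a constant dead-space correction, because much of the gap may vanish when gas has time to mix and slow lung regions empty. If she can tolerate it, set a 4-second expiration (10 breaths per minute, ratio 1:2) and pause at end-inspiration for 10 seconds. Use the final plateau value of the first exhalation, then resume normal ventilation. In people, this overshoots arterial PCO2 by 1–2 mm Hg, with a standard deviation of roughly 3. Those figures are provisional and unvalidated in sheep, so draw your remaining samples immediately before pauses to check agreement.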